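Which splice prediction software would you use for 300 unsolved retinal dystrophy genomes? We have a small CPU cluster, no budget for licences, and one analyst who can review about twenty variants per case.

I'd use SpliceAI, starting with its precomputed scores through the Ensembl VEP plugin, since lookups need little CPU. The scores and models are free for academic, noncommercial use, so check the terms if you offer paid testing.

Restrict the first pass to known retinal genes from PanelApp, including whole introns. Filter to frequencies below 1% for recessive genes and 0.01% for dominant ones. The precomputed files cover substitutions and only short indels, with a 50 base distance, so then run the surviving rare variants locally with -D 500. Deduplicate across families and split by chromosome to keep that manageable.

Review scores of 0.2 and above first, dropping to 0.1 where the patient already has one pathogenic allele in a fitting recessive gene. Pilot ten cases and adjust to your limit of twenty. Always retain known pathogenic variants regardless of score, especially in ABCA4, USH2A and CEP290, because some established deep intronic alleles score weakly.

Branchpoint variants can score as low as zero, so also run BPHunter, free for noncommercial use, keeping substitutions and deletions it scores 3 or more. Separately flag any new AG between branchpoint and acceptor. Reserve a few review slots for both classes, ranked independently of SpliceAI. The extra yield is uncertain, so track how many validate.

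Pangolin is a good second opinion on the shortlist, although its tissue models don't include retina. If SpliceAI's terms exclude you, look at Pangolin or the CPU-friendly SPiP, checking their licences too. MaxEntScan is useful for judging individual splice sites, but too noisy for screening.

Start with the patients who have one hit, where yield should be highest, and confirm candidates by RNA or minigene assay.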